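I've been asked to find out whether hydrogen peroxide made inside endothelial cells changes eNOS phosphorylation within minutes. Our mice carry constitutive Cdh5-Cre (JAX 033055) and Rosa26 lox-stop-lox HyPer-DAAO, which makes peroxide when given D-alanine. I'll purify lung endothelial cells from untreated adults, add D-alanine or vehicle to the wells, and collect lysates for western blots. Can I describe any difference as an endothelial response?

This driver also switches the transgene on in nearly all lumbar dorsal root ganglion and nodose neurons. That matters whenever sensory neurons could influence the readout, as when a whole mouse drinks D-alanine, and I would then repeat the work with Tie2-Cre.

Here, though, the enzyme first meets its added substrate in a dish of purified endothelium. The donors are untreated, and the wells contain no neurons to contribute a response. I'll keep Cdh5-Cre, run the blots with my usual controls, and interpret the response as endothelial.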